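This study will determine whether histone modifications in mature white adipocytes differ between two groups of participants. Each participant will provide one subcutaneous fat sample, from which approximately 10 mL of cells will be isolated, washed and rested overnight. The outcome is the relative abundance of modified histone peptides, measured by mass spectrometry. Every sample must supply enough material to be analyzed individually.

Histones will be extracted by acidifying whole adipocytes. Nuclear isolation will be omitted because it can reduce protein yield to a half or a third, with losses that vary between samples. It also offers little cleanup here, since the cells are mostly lipid and acid precipitates most nonbasic proteins.

Drained cells will receive 0.33 M H₂SO₄, provisionally one packed-cell volume, followed at once by five Dounce strokes. Oil will be removed after centrifugation (250 × g, 10 minutes). The pellet and aqueous phase will both be retained, recombined and rotated (2 hours, 4°C). After clarification (100,000 × g, 60 minutes, 4°C), soluble protein will be precipitated with 25% trichloroacetic acid.

We will budget for roughly 100 µg of protein per participant. About two thirds should appear as histone by Coomassie staining, although comigrating proteins can inflate that estimate.

Because the procedure rests on limited evidence, a pilot on split samples will fix the acid volume. Extracts and whole cells will be immunoblotted at equal cell equivalents, with targets of near-complete H3 recovery and at least 70% for H2B.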